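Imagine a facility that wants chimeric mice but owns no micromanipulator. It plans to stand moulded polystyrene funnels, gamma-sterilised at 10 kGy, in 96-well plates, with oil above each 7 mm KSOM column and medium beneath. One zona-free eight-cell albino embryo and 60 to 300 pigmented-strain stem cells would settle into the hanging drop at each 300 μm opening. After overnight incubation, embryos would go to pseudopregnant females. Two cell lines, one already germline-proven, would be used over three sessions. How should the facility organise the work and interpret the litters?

Aggregation needs only sustained contact between a zona-free embryo and stem cells, which gravity provides at the bottom of a hanging drop. If healthy-looking aggregates nevertheless gave no pups, one suspect would be injury from confinement or irradiated plastic that morphology had missed. Yet each drop is continuous with a column holding microlitres of KSOM, ample overnight for an embryo and a few hundred cells. Oil above and medium below limit evaporation, and gamma-sterilised polystyrene is ordinary culture material. Serious toxicity would require an unusual moulding contaminant, so it is unlikely.

Losing the drop is also improbable. A 7 mm column exerts roughly 70 Pa, plus a little for the oil, whereas surface tension at a 300 μm opening can support several hundred pascals, provided the tip stays clear of the medium beneath.

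The more plausible hidden failure lies in the cells, since an aneuploid or partly differentiated line can aggregate well and even colour the coat without transmitting. The germline-proven line provides the comparison needed to separate that from a fault in the method.

The plan should produce chimeras without a micromanipulator. Equilibrate the loaded funnels, wash the cells into KSOM, and run both lines in every session at perhaps 60, 150 and 300 cells, with a few embryos cultured without cells. Transfer morulae and blastocysts the next day into the uteri of females at 2.5 days of pseudopregnancy, keeping one line and dose per recipient. Choose the dose by strong chimeras per embryo transferred, since high doses may increase contribution while reducing births. Albino pups indicate little or no contribution, patched pups are chimeras, and fully pigmented pups are largely stem-cell-derived. Mate the best chimeras to albinos, with pigmented offspring establishing transmission. Poor results from the untested line alone implicate that line, while poor results from both point to shared culture or transfer conditions.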